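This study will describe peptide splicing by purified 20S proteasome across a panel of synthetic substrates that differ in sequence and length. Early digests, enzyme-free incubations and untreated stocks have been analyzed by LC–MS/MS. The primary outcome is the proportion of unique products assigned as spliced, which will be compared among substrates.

We will exclude products present in controls or sharing junctions with faulty precursors in the stocks, since impurities can yield splice-like peptides only upon digestion. Key products will require confirmation from an independent substrate synthesis.

The outcome will then be stratified by whether a product retains either original terminus. Approximately half of terminal products and 13% of internal products are expected to be spliced, so an unstratified ranking would favor short substrates despite their fewer possible pairings. Because these expectations are tentative, both fractions and the terminal proportion will be plotted against length.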